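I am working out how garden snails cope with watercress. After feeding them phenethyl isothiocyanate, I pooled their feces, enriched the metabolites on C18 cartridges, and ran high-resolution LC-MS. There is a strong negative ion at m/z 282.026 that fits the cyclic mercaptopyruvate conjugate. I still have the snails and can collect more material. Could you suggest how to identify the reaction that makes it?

Collect new feces and analyze the extract immediately, skipping the cartridges. Your ion suggests transamination, but cleanup can generate this hydroxy compound from an amino precursor in which the cysteine nitrogen is still present. That behavior is known only from sulforaphane metabolites in a single beetle species, so test it in your snails.

Search for m/z 281.042 at an earlier retention time, using snails on an isothiocyanate-free diet as controls. Put half of the extract through your usual enrichment and compare. Also collect the earlier peak and reinject it over time to see whether it gives rise to 282.026.

Then feed the conjugate prepared from [¹³C₃,¹⁵N]cysteine, since carbon labels alone cannot follow nitrogen. A precursor that keeps the nitrogen moves up four daltons, while your compound moves up three. Use retention time to separate them at nominal 285.

If the ¹⁵N stays, put enzymes that oxidize amino groups first, and test tissue extracts for oxygen and keto acid dependence. Favor aminotransferases if fresh samples and brief incubations lack the precursor and turnover requires a keto acid.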